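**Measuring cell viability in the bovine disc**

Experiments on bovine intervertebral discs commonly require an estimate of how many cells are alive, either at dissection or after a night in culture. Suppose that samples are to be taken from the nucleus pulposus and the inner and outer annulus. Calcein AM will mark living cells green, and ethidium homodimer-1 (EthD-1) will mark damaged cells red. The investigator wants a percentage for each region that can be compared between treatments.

Most people would begin by dicing the tissue and placing it straight in the dyes. This serves well for nucleus pulposus, but it misses most living cells in the outer annulus, even in small pieces. Damaged cells still take up EthD-1 and unstained cells never enter the count, so healthy outer annulus appears almost entirely dead.

The decisive step is a short collagenase digestion before staining. It lifts the reading for healthy outer annulus to about 90%, close to the value from assays that need no enzyme. Collagenase may open the matrix to Calcein AM, or it may change how quickly surface cells consume the dye. The procedure works in either case.

1. **Prepare killed controls a day ahead.** Snap-freeze tissue from each region in liquid nitrogen and thaw it at 37°C, twice, then hold it in 15 mL PBS at 56°C for 24 hours. Freeze-thawing at −20°C leaves variable green signal.
2. **Collect fresh live controls from each region.** These are what reveal missed living cells, since killed tissue lacks green whether or not the stain is working.
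3. **Trim.** Remove bone and cut pieces of 3–5 mm. Set aside separate tissue for any histology, which digestion may distort.
4. **Digest.** Incubate samples and controls for 1 hour at 37°C in serum-free high-glucose DMEM containing 1 mg/mL Collagenase P.
5. **Stain.** Transfer each piece to 1 mL serum-free medium with 6.3 µM Calcein AM and 0.8 µM EthD-1 for 1 hour at 37°C in darkness.
6. **Image.** Wash twice in PBS and go immediately to the confocal microscope. Choose settings using both controls and hold them constant.
7. **Count.** Score at least three images per piece, calculate 100 × green/(green + red), and report each region's result beside its live and killed control values.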